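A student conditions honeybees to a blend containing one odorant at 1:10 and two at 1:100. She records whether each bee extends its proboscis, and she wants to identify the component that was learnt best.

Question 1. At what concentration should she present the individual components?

Test every component at 1:1000, tenfold below the weakest training concentration, before presenting the stronger dilutions.

Question 2. Why are the training concentrations insufficient?

Strong odours can trigger extension even when weakly learnt, so all components may score alike. Dilution lets the better-learnt component stand out by continuing to draw responses.

Question 3. How can she tell whether 1:1000 is suitable?

Evidence for that value is limited, so she should pilot it, going lower if everything matches the blend. Separate bees must also be able to learn and discriminate each odorant there.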